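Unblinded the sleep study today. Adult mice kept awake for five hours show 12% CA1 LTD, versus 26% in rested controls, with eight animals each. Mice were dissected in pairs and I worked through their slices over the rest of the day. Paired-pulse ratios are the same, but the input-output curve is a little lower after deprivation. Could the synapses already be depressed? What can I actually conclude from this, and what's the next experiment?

They could be, but your data don't distinguish prior depression from impaired LTD induction. You can conclude that this deprivation procedure reduced measured LTD, provided the difference holds with mice as replicates. Unchanged paired-pulse ratios argue against a large change in release probability. The lower input-output curve is only suggestive, and needs plotting against fiber volley to separate weaker synapses from fewer recruited axons.

First, plot LTD against time since dissection for each group, and check recording order. Pairing the dissections doesn't balance slice age, and deprivation effects may change during incubation. If the groups were balanced and the gap persists throughout the day, that concern largely disappears.

Next I would run a saturation experiment, blinded and counterbalanced, within a fixed window after cutting. In adult rat slices, 1 Hz LTD can take about five hours to become fully inducible. Mice may differ, so use your plot to choose a window where control LTD has leveled off. Give three or four rounds of your LTD protocol about 30 minutes apart, and saturate LTP in sister slices. Prior depression predicts less total LTD and more room for LTP. An induction deficit predicts LTD that catches up with repeated trains, or stays small without extra LTP.

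Sleep deprivation can impair LTP independently, so if the result is ambiguous, measure AMPA/NMDA ratios and miniature EPSCs. Collect blood for corticosterone at dissection too, since the stress of being kept awake can itself alter LTD.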